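Under the electron microscope, a reversed DNA replication fork has four arms instead of three. Such forks are scarce in BRCA-deficient cells, and their return with the nuclease inhibitor mirin is usually credited to halted degradation. Mirin also affects a rival restart pathway, though, and possibly causes more forks to reverse.

A comparable ambiguity attends BRICHOS, a chaperone used to stop amyloid clusters forming on existing fibrils. It can also inactivate clusters that arose independently of fibrils. Counting all the vanished activity as fibril-derived therefore overstates that route. In each case two processes feed one measurement, and the reagent touches both.

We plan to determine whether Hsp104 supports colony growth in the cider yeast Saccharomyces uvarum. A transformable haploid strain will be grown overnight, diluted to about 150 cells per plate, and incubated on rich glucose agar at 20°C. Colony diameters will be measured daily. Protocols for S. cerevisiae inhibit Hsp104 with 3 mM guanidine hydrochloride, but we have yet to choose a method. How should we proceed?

The chemical option would define a protein's contribution as whatever one reagent takes away, sweeping in any other process that it impairs. Colony diameter takes the place of cluster activity, and guanidine that of BRICHOS, so Hsp104 could look more important than it is.

There is specific reason for concern. In S. cerevisiae, 3 mM has little effect at 30°C but can slow or prevent wild-type colony formation near 22°C, especially after dilution. The evidence comes from plate assays on a few strains, and for a cold-tolerant relative it raises only a suspicion.

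Settle it by plating on 0, 0.5, 1, 2 and 3 mM at 20°C and the intended density. Include wild-type S. cerevisiae on the same batch at 30°C, where it should grow normally, and keep slow plates to see whether colonies eventually emerge. Base the conclusion about Hsp104 on a deletion strain grown without drug. Put that strain through the dose series too, because any inhibition of cells lacking Hsp104 must have another source.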